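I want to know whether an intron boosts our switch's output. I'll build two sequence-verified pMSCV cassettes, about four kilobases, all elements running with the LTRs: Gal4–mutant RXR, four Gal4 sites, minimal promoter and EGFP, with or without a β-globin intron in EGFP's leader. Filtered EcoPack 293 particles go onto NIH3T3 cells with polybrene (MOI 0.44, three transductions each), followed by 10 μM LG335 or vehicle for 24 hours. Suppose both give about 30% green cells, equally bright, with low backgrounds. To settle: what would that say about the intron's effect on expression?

Let's follow the intron from plasmid to target cell. Our vector travels as RNA, transcribed from the LTR in the packaging cell's nucleus. Because everything runs with the LTRs, that RNA carries the β-globin intron in its spliceable orientation. Splicing removes it while leaving the packaging signal intact, so the shortened genome is packaged and reverse-transcribed normally. Retroviruses do export some unspliced RNA, but this is an efficient intron, and we should expect most proviruses to lack it. Plasmid sequencing, titres and vehicle controls would all look fine.

Could random rearrangement explain the result instead? Four kilobases fits comfortably, and although Gal4 repeats can occasionally be lost, inducible expression in about 30% of cells, near the 36% expected from our MOI, argues against widespread damage.

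So equal brightness would tell us essentially nothing about the intron's effect, because we would probably be comparing two practically identical, intronless proviruses. We can check by PCR across the leader in transduced-cell genomic DNA, using both plasmids as size references. For a real comparison, we should reverse the inducible reporter unit relative to the LTRs, with its own polyadenylation signal, or use nonviral integration, then confirm intron retention and compare at matched copy number.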